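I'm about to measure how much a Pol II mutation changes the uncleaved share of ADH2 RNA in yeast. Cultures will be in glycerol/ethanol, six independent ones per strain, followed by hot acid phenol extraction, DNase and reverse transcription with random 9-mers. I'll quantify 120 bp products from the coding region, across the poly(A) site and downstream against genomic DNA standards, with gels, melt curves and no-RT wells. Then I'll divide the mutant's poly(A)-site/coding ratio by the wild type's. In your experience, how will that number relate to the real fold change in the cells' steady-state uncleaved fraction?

Random 9-mers prime along the RNA regardless of a poly(A) tail, so both cleaved and uncleaved molecules get copied. The coding amplicon counts both kinds, whereas the amplicon spanning the poly(A) site needs RNA that is still continuous across it. Their ratio therefore tracks the uncleaved fraction, and differences in ADH2 expression or RNA input divide out. The genomic standards put the primer pairs on a common scale.

The thing I'd wonder about is that reverse transcription isn't equally efficient everywhere. Local structure and the amount of RNA available for priming downstream affect cDNA yield, and DNA standards can't correct for that. Your ratio within one strain could therefore miss the true fraction, perhaps severalfold. But to distort the comparison, that bias would have to differ between strains, and you're copying the same sequences with the same primers under the same conditions. If the site is detected half as efficiently as the coding region, that half appears in both ratios and cancels when you divide them. Leftover DNA wouldn't cancel that way, but DNase and the no-RT wells cover it.

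So your number should be a good estimate of the real fold change in the steady-state uncleaved fraction, within the scatter of your six cultures. A true threefold increase should read as about threefold. I'd calculate the confidence interval on the log ratios and report the fold change directly.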